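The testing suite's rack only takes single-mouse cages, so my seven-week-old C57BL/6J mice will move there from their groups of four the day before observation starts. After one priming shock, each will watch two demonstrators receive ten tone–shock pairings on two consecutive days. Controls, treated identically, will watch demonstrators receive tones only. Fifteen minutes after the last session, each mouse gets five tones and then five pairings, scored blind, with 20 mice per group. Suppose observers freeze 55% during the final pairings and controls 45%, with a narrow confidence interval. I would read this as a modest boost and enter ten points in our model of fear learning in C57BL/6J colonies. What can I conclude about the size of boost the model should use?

Let's see what could stand between those ten points and the model. Blind scoring and a narrow interval deal with scorer bias and sampling noise, and 55% leaves room to freeze more, so there's no obvious measurement ceiling. The priming shock could sensitise the mice, but both groups get it. Both also hear the same tones, which may slow later learning in controls, so the contrast is specifically watching shocks versus watching tones. And at fifteen minutes it describes short-term freezing, possibly including lingering arousal. Those points define the quantity, but we can live with that definition.

Then there's the rack. These mice go from groups of four to living alone the day before observation, so by testing they've had about two days of isolation, at seven weeks old. My first thought is that the controls move too, so it cancels. But that only works if isolation adds the same amount of freezing to both groups. Here the treatment is itself social: it depends on how a mouse attends and responds to another's distress. Losing its cagemates could change exactly that response, while controls have no distressed demonstrator to respond to.

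Could two days be too short to matter? I can't assume so, since stress physiology and social motivation can shift within a day. Can we at least tell the direction? Isolation might blunt social learning, or raise control freezing and leave less for observation to add. It might equally make a demonstrator more salient. So ten points isn't even a safe lower bound. And since every mouse is isolated, nothing in these data can reveal that interaction, however tight the interval.

That matters because the model describes colonies, where your mice normally live in groups. You could conclude that observation adds about ten points in recently isolated mice under this protocol, but the colony boost could be appreciably larger or smaller, and I wouldn't yet call it modest.

I'd hold off entering ten. Run observers and controls that stay in their groups in the holding room and visit the suite only for sessions, with a singly housed pair of groups making the same trips, and assign treatment by cage. Give the colony model the difference measured in the group-housed mice.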